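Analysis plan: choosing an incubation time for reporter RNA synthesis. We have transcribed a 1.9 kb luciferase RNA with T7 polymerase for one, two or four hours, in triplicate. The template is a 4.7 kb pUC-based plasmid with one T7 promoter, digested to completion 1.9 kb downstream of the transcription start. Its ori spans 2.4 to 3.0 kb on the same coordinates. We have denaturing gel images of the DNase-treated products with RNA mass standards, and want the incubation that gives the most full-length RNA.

Template layout matters when a transcript extends into the vector, because a pUC origin can stop roughly half of the T7 polymerases that cross it. Here the template ends at 1.9 kb, about 0.5 kb before the origin begins. The polymerase runs off without meeting it, so we will keep the template and use ordinary run-off analysis.

1. We will identify the 1.9 kb band against the RNA size ladder and subtract local background, using only unsaturated images.
2. We will convert its intensity to mass with the standards on the same gel, then correct for dilution and the fraction of the reaction loaded. The bands being compared have the same length, so mass and molar yield give the same ranking.
3. We will record the full-length band's share of total lane signal as a check on quality.
4. We will report each replicate and the mean and standard deviation for each incubation.

We will adopt the time with the highest full-length yield, preferring the shorter incubation where yields cannot be distinguished.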